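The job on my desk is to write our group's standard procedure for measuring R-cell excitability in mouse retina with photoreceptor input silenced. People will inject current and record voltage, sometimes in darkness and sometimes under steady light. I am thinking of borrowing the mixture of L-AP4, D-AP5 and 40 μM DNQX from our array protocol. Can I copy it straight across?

It needs one more ingredient. An array can look silent while membrane voltage still moves, and in R-cells this mixture lets some OFF signal through. Steady light would hold the cells hyperpolarized, and switching it off could set off bursts, contaminating our excitability measurements. Most of that goes away in 1 μM ACET. Reports from different labs are mixed, so the procedure will ask users to check the voltage response to light both without and with it. I will specify the four-drug bath for all current injections.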